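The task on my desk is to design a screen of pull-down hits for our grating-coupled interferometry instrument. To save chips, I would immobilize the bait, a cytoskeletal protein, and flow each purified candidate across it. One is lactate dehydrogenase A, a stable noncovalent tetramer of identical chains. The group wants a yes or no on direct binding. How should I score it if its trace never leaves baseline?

I'd be flowing whole tetramers, so I couldn't yet score a lone subunit. In surface plasmon resonance, intact commercial glutathione S-transferase misses truncated prostacyclin synthase whichever is anchored, whereas the anchored transferase binds after a pH pulse halves its signal. Carrying that over to my enzyme and instrument is conjecture, but the price of ignoring it could be a false no.

I therefore need a second chip, with dehydrogenase and an unrelated dimer thinly amine-coupled on separate channels. I'll log their levels and try bait up to 25 µM, plus an unrelated protein, before any acid regeneration. If that's blank, I'll experiment with 10 mM glycine for 30–60 seconds, working from pH 3 toward 2. In running buffer, the tetramer should keep a quarter and the dimer half. Otherwise I'll adjust and redo it.

Next come bait and unrelated protein at 0.1–1 µM, or more if needed. Another blank means low priority, and comparable control binding means nonspecific. If my pair alone responds with dose, I'll make a folded monomeric mutant and score yes only if it binds specifically without a pulse.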